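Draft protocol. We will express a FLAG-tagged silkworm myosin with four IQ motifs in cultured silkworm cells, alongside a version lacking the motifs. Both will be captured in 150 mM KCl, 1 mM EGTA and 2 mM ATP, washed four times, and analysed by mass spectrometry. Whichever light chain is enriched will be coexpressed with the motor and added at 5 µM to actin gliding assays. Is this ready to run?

Comments. Proteins that stick to beads are the usual concern, but the version without IQ motifs will expose those.

My reservation is that the partners are listed only after repeated rinsing. Anything that lets go quickly is carried off, and then looks as though it was never bound. In mildly heated yeast, a protein can form visible granules yet be missing from the granule pellet while standard markers remain, probably because its association fails during lysis.

Here the survivor would be the most tightly held light chain, and you might wrongly award it all four sites. With myosin-19, a washed EGTA pulldown misses calmodulin, probably through dissociation, although calmodulin appears to fill two of three sites on the working motor in EGTA. An excess of the enriched chain even slows the calmodulin-supplied motor. For your myosin this is only a suspicion, so amend the draft to test it:

1. Run parallel pulldowns in 1 mM EGTA and 1 mM calcium, keeping candidates from either.
2. Coexpress calmodulin with the enriched chain regardless, and add free calmodulin during purification.
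3. Replace the fixed supplement with titrations of each chain, separately and together, covering 0–10 µM calmodulin in calcium-free gliding buffer.
4. If calmodulin raises the speed and the other chain then lowers it, keep calmodulin saturating and supply the other by coexpression alone.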